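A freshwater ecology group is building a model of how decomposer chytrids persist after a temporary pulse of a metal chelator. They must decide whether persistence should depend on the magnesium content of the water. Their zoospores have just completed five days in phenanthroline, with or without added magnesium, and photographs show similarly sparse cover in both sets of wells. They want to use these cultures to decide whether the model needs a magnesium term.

Covered area is roughly cell number times average cell area. While growth is blocked, living and dead spores both stay tiny, so coverage barely depends on survival. Once the block lifts, only survivors enlarge and multiply. Any survival benefit from magnesium can therefore remain invisible until then.

It follows that the group should record coverage now, switch all wells identically to plain medium, retaining the spores, and record it about four days later. Each time, they should compute P = coverage(magnesium plus chelator) − coverage(chelator alone). A reliably positive later P supports a magnesium term, even if today's P is zero.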